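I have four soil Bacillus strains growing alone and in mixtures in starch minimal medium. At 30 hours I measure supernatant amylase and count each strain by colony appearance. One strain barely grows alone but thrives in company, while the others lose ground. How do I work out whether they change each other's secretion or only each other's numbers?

You need each strain's activity across densities, because accumulated amylase can level off. Multiplying activity per cell by mixture counts could then greatly overpredict your rescued strain and underpredict the declining ones, creating false interactions.

1. Express activity as a rate, and confirm that rates add in blended monoculture supernatants, allowing for dilution.
2. Grow all four separately to final densities covering their solo and mixed counts, with the same starch and 30-hour harvest.
3. Boost the poor grower with graded partner spent medium, starting around 1:40 to 1:10. Ultrafilter it first (30 kDa for amylases above 50 kDa) and confirm that it is inactive. Different donors must give one curve, or density alone does not determine output.
4. Fit V(n) = un/(K + n), where n is density, u the plateau and K the half-saturation density. Compare a proportional fit.
5. Sum the curves at mixture counts for P and at solo counts for S.

For observed activity O, report P − S as the population effect and O − P as apparent secretion change, with fitting and counting errors. Check S against the plain sum of measured monoculture rates, which itself suffices if every strain stays on its plateau.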